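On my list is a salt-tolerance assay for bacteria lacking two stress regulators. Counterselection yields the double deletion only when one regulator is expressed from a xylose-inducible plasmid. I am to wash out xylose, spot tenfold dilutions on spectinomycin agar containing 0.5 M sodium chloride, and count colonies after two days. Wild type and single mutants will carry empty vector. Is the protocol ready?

This treats "couldn't be made without it" as "can't live without it". Those claims differ, because a recombination bias or mild growth lag could keep a viable mutant from turning up. Confusing them leaves an unnecessary, possibly leaky gene in the experiment.

Empty vector helps match drug exposure and burden, but it cannot account for residual regulator. A little of that could make my double survive like a single mutant, and I would miss their combined role.

So I'll find out whether the plasmid can go. I'll bank the strain, dilute several cultures 1:1,000 each day in plain rich broth, and keep the first spectinomycin-sensitive clones, checking deletions and plasmid loss by PCR. I'll sequence the parent and both the uncured and cured stages. An extra mutation isn't automatically a suppressor, so I'll see whether expressing the intact gene slows growth and whether its disruption alone affects salt tolerance. Depletion remains my fallback. A healthy, verified null will be spotted beside plasmid-free controls, with and without salt, on plates lacking spectinomycin and xylose.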